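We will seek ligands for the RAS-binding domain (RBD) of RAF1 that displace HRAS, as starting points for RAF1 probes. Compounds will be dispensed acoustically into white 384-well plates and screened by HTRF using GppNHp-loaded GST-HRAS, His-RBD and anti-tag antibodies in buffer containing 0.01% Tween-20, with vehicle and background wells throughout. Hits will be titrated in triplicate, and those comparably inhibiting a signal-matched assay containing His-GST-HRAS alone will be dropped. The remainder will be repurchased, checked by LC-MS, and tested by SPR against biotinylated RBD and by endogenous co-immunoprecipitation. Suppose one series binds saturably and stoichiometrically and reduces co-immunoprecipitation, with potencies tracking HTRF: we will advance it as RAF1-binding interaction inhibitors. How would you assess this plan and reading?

A fall in HTRF signal can reflect quenching, compound fluorescence or disrupted tag recognition as well as true displacement. The His-GST-HRAS counterscreen uses the same tags and detection reagents at a matched signal without requiring the RAS–RBD interaction, so it should expose those artefacts. A real RBD ligand has no obvious reason to inhibit that control and should be retained.

Aggregation or nonspecific protein damage could escape the counterscreen, particularly if the RBD is the more fragile partner. However, Tween-20 reduces colloidal aggregation, and saturable, stoichiometric SPR binding argues against indiscriminate association. Repurchase and LC-MS address mistaken identity and degradation. LC-MS can miss metal contaminants, but these would be unlikely to produce the expected binding response and matching potencies across a series.

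Another possibility is that compounds act on HRAS or disturb its nucleotide loading. That could explain the primary signal, but would not explain direct binding to isolated RBD with affinities that track inhibition. Conversely, binding to an irrelevant RBD surface would not explain displacement. Reduced co-immunoprecipitation alone might arise from toxicity, protein loss or weaker upstream signalling, but its agreement with two purified-protein assays makes those explanations much less economical. It also suggests that activity extends to endogenous, full-length RAF1.

The compounds might bind ARAF, BRAF or other related domains, and their effects on ERK signalling could be complicated. The data also would not distinguish direct competition at the interface from allosteric inhibition. These are questions for subsequent probe development, because the proposed description claims neither selectivity, a particular binding site nor pathway suppression.

The plan should go ahead as written. If a series gives the stated results, advancing it as RAF1-binding interaction inhibitors is justified with fairly high confidence, since the risk of one artefact producing agreement across these different assays is low.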